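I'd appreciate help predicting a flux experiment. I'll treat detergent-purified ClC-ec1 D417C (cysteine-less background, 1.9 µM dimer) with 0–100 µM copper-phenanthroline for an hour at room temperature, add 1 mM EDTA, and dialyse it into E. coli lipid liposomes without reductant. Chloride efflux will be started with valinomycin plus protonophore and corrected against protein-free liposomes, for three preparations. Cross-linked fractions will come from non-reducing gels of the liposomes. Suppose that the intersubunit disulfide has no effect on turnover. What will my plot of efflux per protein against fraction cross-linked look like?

The detail that stands out is the dialysis without reductant. Cysteines held close together across a dimer interface can continue to oxidise in air, so even your zero-copper sample may be partly cross-linked by the time it reaches the flux assay. That would misplace the points if you measured cross-linking before reconstitution. You are measuring it in the liposomes themselves, however, so any extra disulfide is counted. It could shorten the range on your horizontal axis, but it would not create a slope.

For a slope to appear with a harmless disulfide, the treatment would have to affect efflux by some other route. There is little reason to expect that here. The background has no other cysteines to oxidise, EDTA chelates the copper at a tenfold or greater excess, and dialysis removes the small reagents before the assay. At 1.9 µM dimer, reaction within a dimer should also be strongly favoured over linking separate dimers into aggregates.

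Your plot should therefore be a horizontal line, within the scatter among the three preparations. If f is the cross-linked fraction, efflux per protein is (1 − f) times the uncross-linked rate plus f times the cross-linked rate, and you have supposed those rates to be equal. The line will sit at the turnover rate of cysteine-less D417C, which need not match wild type, and extrapolating to complete cross-linking will give that same rate.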